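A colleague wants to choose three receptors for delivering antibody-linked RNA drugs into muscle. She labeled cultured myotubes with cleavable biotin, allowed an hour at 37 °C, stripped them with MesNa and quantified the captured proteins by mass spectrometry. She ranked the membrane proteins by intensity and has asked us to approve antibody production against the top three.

The order should wait, because an abundant receptor that barely enters cells could top this ranking on biotin that escaped stripping. If 2% of it enters and 2% of its surface label survives, half its signal is false.

She should first measure the surviving fraction, r, in never-warmed, stripped myotubes, and uptake, f, in warmed, stripped ones minus that background. Both are relative to unstripped cells. Neither can be borrowed from another lab. The false share is r(1 − f)/[f + r(1 − f)].

If that could reorder her candidates, she should repeat the experiment, giving the stripped, quenched, intact cells 25–50 µg/mL free streptavidin for 30 minutes on ice. Five washes before lysis keep the excess from masking internalized biotin. Evidence for this block is thin and stripping results are mixed, so she must confirm that background disappears while intracellular staining remains.

She should then subtract an identically processed never-warmed control from each peptide, set aside receptors near background, and compare the rest with their surface abundance before choosing.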